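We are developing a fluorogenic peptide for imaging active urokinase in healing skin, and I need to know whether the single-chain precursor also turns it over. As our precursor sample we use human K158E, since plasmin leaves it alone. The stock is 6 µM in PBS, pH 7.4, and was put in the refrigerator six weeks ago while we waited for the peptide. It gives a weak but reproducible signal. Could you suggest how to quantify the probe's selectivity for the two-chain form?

Those six weeks at neutral pH without an inhibitor are what catch my eye. K158E can still be opened after position 158, seemingly by urokinase itself, and a percent or so of active enzyme could explain your signal. A simple rate ratio would then make the probe look less selective than it is.

Start with a new preparation. The decisive change is to hold it in PBS, pH 7.4, plus 10 mM benzamidine from the moment affinity purification and dialysis are finished. On each working day, concentrate a single aliquot with the inhibitor present, then transfer it into inhibitor-free buffer by size exclusion. Remove the benzamidine thoroughly, or you will flatter the probe. Use the eluate immediately and dispose of any excess.

Alongside your probe reactions, test 100 nM protein against 50 µM S-2444 at 37 °C. Include blanks and a two-chain standard for both substrates. Convert the blank-subtracted S-2444 rate v into an apparent active fraction, f = v/[kcat × E × S/(KM + S)], where E is total enzyme and S is substrate. Determine kcat and KM from the standard, anticipating about 8.5 per second and 44 µM.

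Add gels to every session, as the column cannot separate full-length two-chain enzyme from precursor. Activation gives roughly 36 and 24 kDa bands under reducing conditions. Bands of roughly 38 and 20 kDa under nonreducing conditions reflect cutting at Lys135/Lys136, which alone does not activate.

Graph f against time, beginning on purification day, because benzamidine has not been shown to protect for a month. If f increases by more than replicate error, remake the protein whatever the gels show.

The self-cleavage explanation has only limited support. To examine it, keep some K158E and an identically purified catalytic serine-to-alanine mutant side by side without inhibitor. The latter should survive unless another protease is present. Also look for tryptic peptides cut after Glu158.

Finally, compare probe rates per mole for the standard and the freshly exchanged precursor. If the precursor matches the blank, state an upper limit on its turnover, which gives a lower limit on selectivity.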